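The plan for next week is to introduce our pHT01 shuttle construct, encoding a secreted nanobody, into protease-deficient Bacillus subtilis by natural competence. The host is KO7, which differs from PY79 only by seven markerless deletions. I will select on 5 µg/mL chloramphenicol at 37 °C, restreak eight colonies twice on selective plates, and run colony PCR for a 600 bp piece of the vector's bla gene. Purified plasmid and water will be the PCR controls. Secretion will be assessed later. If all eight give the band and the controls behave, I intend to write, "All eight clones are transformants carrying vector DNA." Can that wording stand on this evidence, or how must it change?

It helps to ask how a colony could grow on chloramphenicol and give this band without having received your plasmid. One way would be for the host to carry the relevant genes already. Some protease-deficient Bacillus strains retain resistance markers or vector fragments from their construction. KO7, however, differs from PY79 only by markerless deletions, so it has no such cassette. Bacillus subtilis has its own β-lactamase gene, but that sequence is too different from the vector's bla to be a likely source of the expected 600 bp product.

Another way would be a spontaneously resistant colony coated with DNA left over from the transformation. That is worth considering on the first plate, where the transformation mixture was spread. Two rounds of restreaking dilute free DNA enormously, while also separating mixed colonies and requiring continued growth under selection. Rare resistance combined with persistent carryover in all eight clones is not a credible explanation.

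The PCR itself could also supply the band, because bla is common in laboratory plasmids and sometimes contaminates polymerase preparations. Contamination of shared reagents sufficient to make all eight samples positive should also appear in the water control. A clean water reaction argues against it, and purified plasmid confirms the expected product size.

Finally, compare the evidence with what your sentence claims. Growth reflects the vector's chloramphenicol marker, and PCR detects a separate part of the vector. Neither establishes an intact nanobody insert or secretion, but you claim only that the clones are transformants carrying vector DNA.

If all eight give the band and the controls behave, you can write with high confidence, "All eight clones are transformants carrying vector DNA." The wording stands unchanged.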